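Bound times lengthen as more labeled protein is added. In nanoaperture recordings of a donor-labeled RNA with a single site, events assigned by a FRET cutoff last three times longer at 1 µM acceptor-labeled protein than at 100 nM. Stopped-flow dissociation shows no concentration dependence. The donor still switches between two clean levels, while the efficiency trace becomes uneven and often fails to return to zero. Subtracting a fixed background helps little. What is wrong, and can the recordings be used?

Acceptor background is almost certainly merging separate events. Protein sticking in or diffusing through the aperture raises the acceptor without lowering the donor, holding the apparent efficiency above the cutoff after dissociation. Because that signal fluctuates, fixed subtraction cannot remove it.

The recordings should be usable if you require a donor drop. Exclude donor blinks and bleaching, then set one threshold per trace on A × (D − D0)², where A and D are corrected acceptor and donor intensities and D0 is that trace's unbound donor level. Sticking alone scores near zero. With such clean levels, a two-state HMM on the donor alone should agree, which makes a useful check. Overlaying the old assignments should reveal donor recoveries inside the long events. Bound times should then agree across concentrations and with stopped flow, while the binding frequency per unbound time rises linearly.

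If some lengthening remains, unbound gaps at 1 µM are probably approaching the frame time. Apply a missed-event correction or take the off rate from the lower concentrations. For future recordings, use faster frames, remove free dye and improve wall passivation.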